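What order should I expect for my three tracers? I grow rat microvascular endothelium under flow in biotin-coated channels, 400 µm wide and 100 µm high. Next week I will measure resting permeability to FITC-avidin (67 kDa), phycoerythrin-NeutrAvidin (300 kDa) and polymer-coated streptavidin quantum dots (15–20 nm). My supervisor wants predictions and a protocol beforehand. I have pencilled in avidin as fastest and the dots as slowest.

**Best answer:** Move the dots to the top. Expect their apparent permeability to be roughly 10⁻⁵ cm/s, about four times avidin's, with the large protein at about a third of avidin's. Putting them last would leave you more than tenfold too low.

Your size argument works for the proteins because both squeeze between cells. These dots seem to go through the cells, avoiding that sieve and using much more of the monolayer. Their amphiphilic coating might explain this, but that is unproven, and the ranking may not carry over to other coatings or intact vessels.

Measure where each tracer goes as well as how fast:

1. Use cell-free channels to verify that fluorescence is linear with concentration and that binding capacity far exceeds what you will deliver.
2. Perfuse about 0.1 µM tracer in 1% albumin and record the luminal intensity, I₀.
3. Image the substrate every two minutes for about twenty minutes, flushing briefly before each image.
4. Fit captured intensity I against time in seconds. Capture accumulates, so the slope gives flux, and P = (dI/dt)(V/A)/I₀. Both intensities must represent amounts in the same segment. Your volume-to-area ratio is V/A = ab/[2(a+b)], with width a and height b, which gives 0.004 cm.
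5. Finish with 10 nM platelet-activating factor, since resting protein deposits are faint, and overlay the deposits on cell outlines and nuclei. Expect avidin along junctions, the large protein at three-cell corners, and dots across cell bodies, sparing nuclei.

Dots stuck in thin cytoplasm would also spare nuclei, so keep the word "apparent" until cell removal or a biotin-free control confirms capture. Stain the glycocalyx with lectin too, because losing it may raise dot flux severalfold with little change for avidin. Above all, judge your junctions from the proteins, since fast dots do not show that they leak.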